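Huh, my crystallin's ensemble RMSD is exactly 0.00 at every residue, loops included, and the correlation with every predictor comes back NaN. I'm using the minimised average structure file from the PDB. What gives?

That file contains only one model, so you are comparing the structure with itself. Every deviation is zero, and the correlation is NaN because it divides by a standard deviation of zero.

Download the full ensemble, which for older structures is often a separate PDB entry listed under related entries. Check that it has multiple MODEL records, typically about 20, and that your script reads them all. Superimpose on the ordered backbone, one domain at a time if there are two, then calculate each residue's deviation from its mean position.

If only the average was deposited, check the header, since the B-factor column sometimes holds the ensemble RMSDs. Otherwise, use BMRB relaxation data or chemical shifts to estimate flexibility.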